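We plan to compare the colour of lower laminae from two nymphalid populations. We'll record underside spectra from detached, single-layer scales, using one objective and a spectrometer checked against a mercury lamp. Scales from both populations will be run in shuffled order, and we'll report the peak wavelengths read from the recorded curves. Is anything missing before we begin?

Best answer: Instrument drift is what people usually raise, but shuffling stops it from systematically favouring either population.

Your setup resembles one in which an idealised model and a real object can steadily disagree. Lamina peaks and troughs can appear 40–80 nm to the red of values computed from sections with an index of 1.56, as though the film had gained 20–25 nm. The cause is unknown, and isn't tilt or coating. Labs report mixed results, so people making that calculation should check it against their own paired measurements.

That error can only enter when you convert between thickness and wavelength, and you never do. Your peaks are observations of the light the scales actually reflect. Go ahead with routine dark and reference readings, sample several butterflies per population, and report the wavelengths as measured, with nothing added or subtracted.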